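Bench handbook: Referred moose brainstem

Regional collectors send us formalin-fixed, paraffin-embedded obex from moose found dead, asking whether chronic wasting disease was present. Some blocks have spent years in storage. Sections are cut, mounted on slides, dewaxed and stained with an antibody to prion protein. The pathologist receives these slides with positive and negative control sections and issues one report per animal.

1. Confirm that the request is for immunohistochemistry. Spurious reactions from concentrated dewaxed homogenate, and amplification of traces carried on a blade, are concerns when blocks go to RT-QuIC. Staining intact sections involves no seeded amplification.
2. Cut and stain with routine prion precautions and clean technique. There is no homogenate, so no tissue dilution needs choosing.
3. Check the control slides, because they show whether staining worked and was specific.
4. Report by the usual criteria, since characteristic deposits within the animal's own tissue support the diagnosis.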